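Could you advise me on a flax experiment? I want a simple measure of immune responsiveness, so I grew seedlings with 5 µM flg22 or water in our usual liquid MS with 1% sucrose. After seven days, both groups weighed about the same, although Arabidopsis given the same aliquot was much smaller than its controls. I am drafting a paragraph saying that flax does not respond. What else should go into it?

Hold that paragraph until you have tried treatment medium without sucrose. In poppy, the customary 1% can conceal growth inhibition in responsive plants. Arabidopsis is inhibited anyway, so your control vouches for the aliquot and leaves the medium untested. The poppy evidence is modest, and flax may behave differently, so check directly.

Set up four groups: water and 5 µM flg22, each with 0% and 1% sucrose. Keep MS strength the same and leave all wells unrefreshed. After five to seven days, weigh at least eight seedlings per group, and do it again with a fresh sowing. For each medium and run, calculate inhibition as 100 × (1 − mean treated weight / mean mock weight).

Adopt whichever medium gives healthy controls and a consistent effect, even if that effect is smaller than in Arabidopsis. If inhibition appears only without sugar, write that it depends on the medium. If it appears in neither, look for a reactive oxygen burst in leaf discs with luminol before concluding anything about perception.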